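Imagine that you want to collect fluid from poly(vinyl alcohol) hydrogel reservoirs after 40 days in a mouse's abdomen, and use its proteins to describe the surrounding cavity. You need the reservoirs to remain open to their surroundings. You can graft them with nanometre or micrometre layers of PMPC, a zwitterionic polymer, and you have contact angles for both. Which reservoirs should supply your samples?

Most of us would take the best-wetting ones. But on this gel in the mouse abdomen, thick PMPC wets perfectly and provokes scar capsules several times thicker than bare gel does. You would be sampling from behind scar. Nanometre PMPC scarcely improves wetting, yet prevents encapsulation there at 40 days. So shorten the chains by adding one free initiator molecule per ten monomers, and confirm grafting by surface phosphorus. Implant bare reservoirs alongside, compare capsule frequency and thickness, and use the coated ones for protein analysis once they prove less scarred.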